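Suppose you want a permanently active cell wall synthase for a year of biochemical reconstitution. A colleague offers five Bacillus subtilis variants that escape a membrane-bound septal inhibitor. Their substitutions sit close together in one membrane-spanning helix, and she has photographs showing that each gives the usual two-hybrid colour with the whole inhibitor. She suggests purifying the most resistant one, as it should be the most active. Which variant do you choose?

The colour in those photographs arises when two overproduced fusion proteins bring reporter fragments together. Any adequate contact will do. Recruitment to a real septum can depend on one particular helix, and it can vanish with no visible change on the plate. We do not know why, or how commonly. But you can see the danger: your most resistant variant could be an ordinary enzyme that the inhibitor cannot find.

So before purifying anything, make each variant the only copy, at its normal locus. Label the inhibitor in one colour and a separate ring protein in another, and ask what share of rings carry inhibitor. Check on a blot that the labelled inhibitor is whole and equally plentiful.

Then cut the inhibitor down to a stable piece that still localizes, if you can, whether or not it inhibits. Redo the plates with both piece and whole protein.

Empty rings, weakened binding to the piece and normal cell length give you no reason to expect extra activity. Shortlist variants that still recruit, especially any making short cells without inhibitor, and then test their activity directly.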